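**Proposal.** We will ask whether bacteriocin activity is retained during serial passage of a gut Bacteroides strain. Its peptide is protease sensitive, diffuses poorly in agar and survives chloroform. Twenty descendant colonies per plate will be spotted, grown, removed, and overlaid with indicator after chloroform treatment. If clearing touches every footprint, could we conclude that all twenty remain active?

**Review.** The inference assumes that a surface is laid out the same way after liquid is added as before. Yet a weakly anchored deposit can be rearranged by the very liquid used to test it. In wetting measurements, large doses of ionic liquid can push aside a thin carbon coating, so that droplets supposedly on carbon sit on the support beneath.

Here the vulnerable deposit is peptide left on top of the agar. If the overlay spreads it over inactive descendants' footprints, retention will be overestimated and losses missed.

The conclusion would therefore be unsafe. Some Bacteroides peptides produce streaks and separate patches of true inhibition well away from the producer, apparently by riding on the molten overlay. Clearing at a footprint need not originate there. Please mark footprints, record the direction of pouring, and class any footprint crossed by a streak or patch as unresolved. Retest those colonies singly, or all twenty where sources are unclear, alongside a producer-free plate. Count a retested colony as active only if inhibition recurs, whatever its outline.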